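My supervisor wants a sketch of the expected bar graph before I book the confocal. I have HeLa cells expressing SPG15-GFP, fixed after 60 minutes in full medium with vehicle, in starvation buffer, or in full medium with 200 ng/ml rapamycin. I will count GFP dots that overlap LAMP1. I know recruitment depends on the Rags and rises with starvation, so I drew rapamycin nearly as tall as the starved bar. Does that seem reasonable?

Draw rapamycin as the shortest bar, below vehicle, and keep starvation tallest. Within an hour, rapamycin or Torin1 leaves SPG15 largely cytosolic, taking away even the dots seen in fed cells. To predict this, ask where mTORC1 ends up. It leaves lysosomes during starvation but gets stuck on them with inhibitors, where it may crowd out other Rag-dependent proteins. That competition is still a hypothesis, and the exact size of the drop is uncertain. Co-stain mTOR to check that it is diffuse after starvation and punctate after rapamycin.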